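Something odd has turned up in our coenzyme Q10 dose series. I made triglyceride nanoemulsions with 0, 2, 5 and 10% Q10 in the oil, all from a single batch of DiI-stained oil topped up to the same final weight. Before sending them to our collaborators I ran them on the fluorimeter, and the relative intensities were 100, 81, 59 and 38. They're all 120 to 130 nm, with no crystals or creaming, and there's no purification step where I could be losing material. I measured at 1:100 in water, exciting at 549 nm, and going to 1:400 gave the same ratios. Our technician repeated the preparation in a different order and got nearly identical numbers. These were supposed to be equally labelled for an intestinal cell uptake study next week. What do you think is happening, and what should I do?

Q10 is most likely quenching the DiI. It absorbs far from 549 nm, but molecules crowded into the same droplet can interact without spectral overlap, and quinones are good electron acceptors. Your numbers roughly fit a Stern-Volmer relationship, with unquenched over observed intensity rising about 0.12 to 0.16 per percent Q10. Dilution in water leaves concentrations inside the droplets unchanged, hence the constant ratios.

To confirm, dissolve each emulsion 1:100 in isopropanol and reread. If the intensities converge, they are equally labelled. If not, compare DiI absorbance for dye degradation.

For next week, keep these emulsions and have your collaborators extract the washed cells with isopropanol, reading against each formulation spiked into blank cell extract, so that dimming isn't mistaken for lower uptake. Avoid simple correction factors for microscopy or flow cytometry, because quenching will ease as cells digest the droplets. If imaging is essential, screen other dyes at 0 and 10% Q10 first, since even closely related dyes can respond differently.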